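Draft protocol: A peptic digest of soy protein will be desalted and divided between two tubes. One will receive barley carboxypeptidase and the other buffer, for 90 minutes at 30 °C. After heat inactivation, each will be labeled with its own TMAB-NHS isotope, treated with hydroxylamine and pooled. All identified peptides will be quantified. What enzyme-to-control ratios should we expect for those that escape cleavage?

Comments: A ratio of one assumes that two different reagent preparations leave equal shares of each molecule in the expected form. Processing chemicals often reach beyond their intended targets, and their work gets attributed to the sample. Strongly acidic fixative does this in strand-specific staining of fly chromosomes, giving false signal, probably by breaking DNA.

Here the suspect treatment is tagging. TMAB-NHS impurities can iodinate Tyr and His and cyanylate Cys, and hydroxylamine does not reverse iodination. If your batches do this, a 30% loss in the enzyme tube alone would give 0.7, suggesting a substrate. The same loss in the control would give about 1.4, suggesting a product. Uncleaved peptides without these residues should stay near one.

1. Search for iodination (+125.897 and +251.793 Da) and cyanylation (+24.995 Da).
2. Test both tags on identical untreated soy aliquots.
3. Unless the channels match and side products are negligible, exclude every Cys, Tyr or His peptide, including its unmodified form.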